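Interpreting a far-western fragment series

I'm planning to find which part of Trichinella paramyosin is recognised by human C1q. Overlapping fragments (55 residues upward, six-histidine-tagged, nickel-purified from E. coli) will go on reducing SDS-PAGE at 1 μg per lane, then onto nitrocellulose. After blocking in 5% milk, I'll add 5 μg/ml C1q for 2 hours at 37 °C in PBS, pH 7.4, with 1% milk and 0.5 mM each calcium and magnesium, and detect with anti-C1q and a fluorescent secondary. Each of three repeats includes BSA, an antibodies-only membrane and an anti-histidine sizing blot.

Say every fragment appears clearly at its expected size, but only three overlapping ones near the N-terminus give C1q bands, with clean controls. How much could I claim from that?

Your smallest fragments are only about 6 to 7 kDa, and peptides that size can pass through nitrocellulose or wash off it, so a blank lane could simply mean missing protein. For that to explain your pattern, though, the negative fragments would have to be faint or absent on the anti-histidine blot. All of them show clearly, so with the membranes transferred and washed alike, the differences reflect C1q binding.

The negative fragments also make good specificity controls. They share the tag, host and purification, which argues against binding to the histidines or a common E. coli contaminant. BSA checks general stickiness, and the antibodies-only membrane excludes direct recognition by your detection reagents.

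You could therefore claim that human C1q binds directly to an N-terminal region of recombinant paramyosin in vitro. The simplest reading is one site within the sequence shared by the three positive fragments, and you can report those residues as its likely boundaries. Because binding survives SDS and reduction, the site is probably linear or refolds readily on the membrane.

That claim covers sites detectable on a blot, so it doesn't exclude others that need the native coiled coil, or establish affinity or an effect on complement activation. To narrow the site and show that it is sufficient, the natural next step is to test synthetic peptides spanning the overlap for binding and competition.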